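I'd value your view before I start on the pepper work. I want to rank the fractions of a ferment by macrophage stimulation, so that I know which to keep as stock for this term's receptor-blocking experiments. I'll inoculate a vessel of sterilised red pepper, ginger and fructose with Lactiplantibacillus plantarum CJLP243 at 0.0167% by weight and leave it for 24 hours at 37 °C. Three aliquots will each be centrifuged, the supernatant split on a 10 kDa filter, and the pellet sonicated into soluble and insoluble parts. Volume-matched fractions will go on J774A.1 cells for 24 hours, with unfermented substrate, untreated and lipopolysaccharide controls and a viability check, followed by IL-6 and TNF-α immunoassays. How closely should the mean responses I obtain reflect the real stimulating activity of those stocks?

The first consideration is what the three aliquots represent. They come from one vessel, so they capture variation in fractionation and assay but none between fermentations. Another batch could differ in bacterial yield or in how much active material is released. That would matter for a claim about this fermentation in general, but the stocks being chosen come from this very vessel. Any peculiarity of the batch belongs to the stocks too, so it adds no error to their ranking.

A second possibility is that lactic acid, which passes into the fraction below 10 kDa, suppresses secretion or injures the cells. To mislead, it would have to overwhelm the medium's buffering or mask an otherwise leading fraction. That is unlikely at ordinary dilutions, and serious trouble would show as yellow medium or reduced viability. Most of the likely stimulants, such as cell wall fragments and lipoproteins, should lie in the pellet-derived or larger fractions anyway.

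Finally, two strong fractions could both approach the cells' maximum response and appear tied. This would blur their order, but would not make a weak fraction look strong. If it happens, a further dilution will separate them. Volume matching is otherwise the right basis, since the practical question is how much stimulation a given volume of stock delivers.

The means should therefore reflect the activity of these stocks well at the dose tested, within ordinary preparation and assay scatter, roughly 10 to 30%. Severalfold differences will be a sound basis for choosing, while near ties should be treated as ties. The plan can go ahead without further fermentations, with the chosen fraction frozen in single-use portions and any insoluble material resuspended well before dosing. The ranking applies to this batch and would need rechecking for a new one.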